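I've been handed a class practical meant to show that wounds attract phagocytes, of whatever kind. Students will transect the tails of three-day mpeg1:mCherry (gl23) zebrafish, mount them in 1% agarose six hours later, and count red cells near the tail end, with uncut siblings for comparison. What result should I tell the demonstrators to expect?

A single reporter decides what gets counted, which makes me pause. Supposedly exclusive labels often mark other cells, whose behaviour is then attributed to the advertised type. That does happen with gl23: it labels some neutrophils at six-hour tail wounds, so red counts overestimate macrophages. To count macrophages, I would add mpx:GFP and score evenly double-coloured cells as neutrophils.

But the extra cells can mislead only if they fall outside the category in my conclusion. Ours is phagocytes, and neutrophils are phagocytes just as macrophages are. A red cell of either kind arriving at the cut supports the same answer.

I'll keep the single line and the simple count. The demonstrators should expect more red cells at cut tails than at intact ones, and can read that as phagocyte recruitment.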